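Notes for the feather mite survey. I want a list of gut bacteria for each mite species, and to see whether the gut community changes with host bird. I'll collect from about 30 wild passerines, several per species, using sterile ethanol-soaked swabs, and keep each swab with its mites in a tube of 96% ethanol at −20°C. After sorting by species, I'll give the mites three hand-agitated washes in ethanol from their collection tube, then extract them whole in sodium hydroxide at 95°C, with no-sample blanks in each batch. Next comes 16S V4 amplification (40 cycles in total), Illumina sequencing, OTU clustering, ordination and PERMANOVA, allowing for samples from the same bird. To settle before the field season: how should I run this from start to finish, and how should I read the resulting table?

I start with what the sequencer responds to, which is any amplifiable 16S DNA in the tube. A whole-mite extract includes the cuticle and intracellular symbionts as well as the gut, so nothing in the readout identifies where a sequence came from.

My main worry is the surface. Ethanol kills bacteria but preserves their DNA, and ethanol from the collection tube carries whatever the swab took from that bird's feathers. Washing in it could add bacteria as well as remove them. Surface DNA need only rival gut DNA to distort the list, which is quite plausible for such tiny animals. If the guts were empty, I could still get a diverse table that clustered by host, because each bird's mites share its plumage bacteria and wash liquid. No-sample blanks would miss this, and allowing for bird identity would not separate gut from plumage.

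Reagent DNA also matters at 40 cycles. Here the blanks do help, provided I sequence them and avoid processing each host species in its own batch.

I would therefore change the washing before going into the field. I would collect a feather sample from each bird, keep the collection ethanol and carry unused swabs as field blanks. After sorting, I would wash equal-sized mite pools in fresh ethanol, briefly in dilute bleach and then in DNA-free water, piloting the exposure on mites coated with a marker bacterium and checking that internal DNA survives. I would sequence these alongside unbleached mites, feathers, collection ethanol, final rinses and blanks, measure 16S load by qPCR, and then run the planned analysis. Taxa that survive bleaching and clearly exceed the controls are internal candidates, although overlap with feathers may reflect diet, and gut location needs FISH or dissection. Without those changes, I would read the table only as mite-associated bacteria, and a host effect would not demonstrate a changed gut community.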